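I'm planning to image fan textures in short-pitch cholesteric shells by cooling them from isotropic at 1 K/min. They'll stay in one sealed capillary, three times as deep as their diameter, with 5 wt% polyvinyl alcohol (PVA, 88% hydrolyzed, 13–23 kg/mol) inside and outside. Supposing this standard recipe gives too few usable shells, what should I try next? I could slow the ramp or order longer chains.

Many would suspect squeezing by the glass, but your capillary leaves ample room.

Both your fallbacks leave the same surface chemistry facing a liquid that is reorganizing itself. If a stabilizer has groups that are welcome in the disordered state and excluded from the ordered one, the transition may tear holes in its coverage, however long its chains are.

In your recipe, suspicion falls on the 12% of units that still carry acetate, although their role hasn't been tested. What is known is that shells in 5 wt% of 80–89% grades can clear safely, then pop within seconds of becoming cholesteric again, and that longer chains don't help. You could use up several batches and decide that the fan texture is inherently unstable.

Raise the hydrolysis before touching the ramp, preferably from your first batch. Either 98% (13–23 kg/mol) or 99+% (85–124 kg/mol) keeps shells intact at 5 wt%. Dissolve it at 90–95 °C and use it in both aqueous phases. The first leaves only a trace of the anchoring change near clearing and the second none, so save the 88% for studying that change without clearing.

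Try a small sample, with counts before and after and the camera running before you cool. Bright, separate islands warn of rupture, while birefringence growing evenly across each shell is the sign you want.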